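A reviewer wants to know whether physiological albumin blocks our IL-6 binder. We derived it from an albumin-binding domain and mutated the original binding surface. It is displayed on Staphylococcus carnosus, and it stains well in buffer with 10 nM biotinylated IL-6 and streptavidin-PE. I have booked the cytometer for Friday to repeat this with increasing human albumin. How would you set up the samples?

In this kind of staining, hundreds of micromolar albumin can raise a binder's signal while non-binders stay at background. An unchanged signal therefore would not prove that your protein escapes competition, and negative controls would give no warning.

Above all, include an unrelated IL-6 binder without albumin affinity at every point. Use 0, 6, 60, 200, 400 and 600 µM albumin with IL-6 fixed. Add the parental domain and an irrelevant binder, and verify that your vector's display tag does not bind albumin.

Subtract background, normalize to display, and express each binder as a fold change from zero albumin. Divide your protein's fold change by that of the unrelated binder. With flat negatives, a value near one supports comparable albumin tolerance. A falling value suggests residual competition, which is plausible given your scaffold's origin.

Support for the rise is limited, and this correction is unvalidated, so aim for similar IL-6 occupancy and confirm with a second reference. If the binders rise together, tell the reviewer that binding is retained, without claiming tighter affinity.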